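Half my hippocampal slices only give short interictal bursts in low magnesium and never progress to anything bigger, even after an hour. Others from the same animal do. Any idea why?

My best bet is that the slices differ in how much connected entorhinal cortex they retain. In adult tissue, long low-magnesium seizures usually start there, while the hippocampus alone tends to give short CA3 bursts. I'd check these in order:

1. Slice level and connections. Ventral slices are generally more susceptible. Cut 400 µm horizontal slices with entorhinal cortex and subiculum attached, and keep them in cutting order.

2. Electrode position. CA3 can keep bursting while the cortex has longer events, so record in medial entorhinal cortex.

3. Oxygenation and temperature. Keep submerged slices at 32 to 34 °C, measured in the bath, with flow around 5 mL/min, ideally on a mesh.

4. Slice health. If failures come late in the day or have weaker evoked responses, use slices sooner.

The quickest test is to move the electrode into the entorhinal cortex of a stalled slice. Seizures there mean you were missing them or they weren't spreading. If there are none, try cutting the Schaffer collaterals, since CA3 bursts can suppress cortical seizures.

Waiting beyond an hour rarely helps. If good ventral slices still stall, raise potassium to 5 mM or add 50 µM 4-AP, then keep that recipe for every group.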